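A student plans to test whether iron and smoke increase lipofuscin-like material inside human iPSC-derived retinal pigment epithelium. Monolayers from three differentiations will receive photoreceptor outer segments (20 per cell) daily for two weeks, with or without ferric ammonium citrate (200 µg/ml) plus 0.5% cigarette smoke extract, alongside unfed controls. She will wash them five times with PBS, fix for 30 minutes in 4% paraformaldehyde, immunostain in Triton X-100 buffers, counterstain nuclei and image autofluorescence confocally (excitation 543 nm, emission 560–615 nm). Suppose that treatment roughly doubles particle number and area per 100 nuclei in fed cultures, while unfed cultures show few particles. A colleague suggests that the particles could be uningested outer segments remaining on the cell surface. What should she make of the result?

Your colleague's suggestion turns on what survives washing and what then glows. Five PBS washes will remove loose outer segments, but some that are bound to receptors or caught among microvilli will stay. The unfed controls cannot identify these, since both surface and ingested material depend on feeding.

However, leftovers would have to supply a great deal of signal. To explain a doubling, the extra surface particles in treated cultures would need to equal the entire count in fed controls. Each cell is offered about 280 outer segments over the fortnight, and healthy RPE ingests bound ones within hours, so the surface pool should mostly reflect the last meal or two, while indigestible residues accumulate throughout. Fresh outer segments are also weakly fluorescent at 543 nm excitation compared with lipofuscin-like material. Any contribution common to both fed arms would shrink the ratio.

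The stronger version of the worry is that iron and smoke slow uptake and oxidise the waiting outer segments, making them brighter. That could contribute, but oxidised material is also ingested and is hard to digest, so the same chemistry adds to the internal store. Your confocal sections, roughly a micrometre thick in cells around ten micrometres tall, should also exclude much of the surface signal when focused within the cell bodies.

I would read the result as a roughly twofold, feeding-dependent increase in lipofuscin-like material that is most likely inside the cells, with surface leftovers a minor contributor. Confirm the location with orthogonal views of a few z-stacks, using phalloidin or an apical marker in a separate channel, since antibody access after Triton cannot distinguish inside from outside. I expect most particles to lie below the apical surface. The result does not tell you whether the treatment alters the meal, its digestion or both.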